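A shallow slope in a stride-divergence plot is easily read as stable walking. It may instead mean that the fitting window ran onto the curve's plateau. Force and foot-pressure signals level off at different times, so one window treats them unequally.

Likewise, a gene can seem essential for indole to protect bacteria from an antibiotic when its mutant simply responds at another indole concentration. Both mistakes blame the subject for a poorly matched setting.

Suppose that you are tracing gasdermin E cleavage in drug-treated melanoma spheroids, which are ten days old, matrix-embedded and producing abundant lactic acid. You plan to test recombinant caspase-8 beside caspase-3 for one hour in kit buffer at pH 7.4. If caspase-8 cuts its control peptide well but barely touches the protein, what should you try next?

The kit fixes one condition for both enzymes, much as the window and indole dose were fixed. Spheroid cells may be more acidic, so you risk labelling a direct cutter indirect. Peptide activity does not exclude this.

For unknown reasons, and on modest evidence, caspase-8 cleaves gasdermin E markedly better at pH 6.5 and appears to bypass caspase-3 in acidified cells. Before adding more enzyme:

1. Adjust MES/HEPES assay buffer to pH 7.4, 7.0 and 6.5 at 37 °C.
2. Incubate 2 µM substrate with and without 100 nM enzyme for 0, 30 and 120 minutes.
3. Include inhibitor and D270A cleavage-site controls at pH 6.5.
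4. Measure intracellular pH in treated spheroids and match further assays to it.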